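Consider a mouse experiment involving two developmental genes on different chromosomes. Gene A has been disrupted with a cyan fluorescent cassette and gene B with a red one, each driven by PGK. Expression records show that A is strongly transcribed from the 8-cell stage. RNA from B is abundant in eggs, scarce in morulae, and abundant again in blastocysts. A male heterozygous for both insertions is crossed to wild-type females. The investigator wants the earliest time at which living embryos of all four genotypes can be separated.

The schedule should begin with the host genes. Treating PGK as always active overcounts visible embryos at a late locus, while treating it as silent until the blastocyst misses them at an early one. A paternally inherited PGK reporter can appear around the 8-cell stage at Pou5f1 but only in blastocysts at Sox2, in step with each gene's strong zygotic expression.

1. Assign each reporter its own provisional onset. Use the stage of strong transcription by the embryo, setting aside maternal RNA and trace expression. Here, cyan is assigned to eight cells and red to the blastocyst. The B transcripts in eggs are irrelevant.

2. Convert inheritance into visibility with p = t × d. Transmission, t, is 0.5 for each allele. The detectable share of carriers, d, starts near zero and approaches one after onset, with dim carriers during the transition.

3. Combine the unlinked reporters. The fractions are pA(1 − pB) for cyan alone, pB(1 − pA) for red alone, pA × pB for both, and (1 − pA)(1 − pB) for neither. Morulae should thus be half cyan and half dark, with B carriers hidden in both groups. Four equal classes are expected only in blastocysts, once red has appeared.

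4. Determine d directly. Follow single embryos alongside noncarriers, genotype them, and calculate the share of carriers visible at each stage. Choose the earliest clean separation, which may come later than the first signal.

5. Audit the sort. Each colour should mark about half the embryos, and a deficit suggests undetected carriers. For knockout alleles, also immunostain positive and negative pools for the target protein.

Host timing remains a starting prediction, supported qualitatively at two loci. Its mechanism is untested, and cassette design or fluorophore maturation may contribute. It is not established for CAG, safe-harbour insertions or random transgenes, and it does not predict which cells will glow. Reversing the cross adds a further difficulty, since carrier mothers may load eggs with fluorophore regardless of embryo genotype.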